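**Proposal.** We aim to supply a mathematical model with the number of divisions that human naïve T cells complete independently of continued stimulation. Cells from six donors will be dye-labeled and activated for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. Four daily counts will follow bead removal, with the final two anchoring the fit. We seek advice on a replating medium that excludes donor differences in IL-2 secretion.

**Review.** The variable you wish to eliminate is also something the cells require. Setting such a variable to zero makes conditions uniform, but it destroys the sample over time, so the latest observations become the weakest. Blocking IL-2 and adding nothing would do that here. Your fit would be anchored on the two most depleted harvests, and the model could absorb the effects of death into its division limit.

I recommend supplying a fixed amount of IL-2 on top of the blockade. After two washes and a baseline count, replate in complete medium with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab to block CD25, and 31.6 U/mL recombinant human IL-2. This is about threefold more than the antibodies neutralize, and one could not predict that it would leave division alone. Nevertheless, in these cells it supports survival without prolonging the burst.

Because the recipe rests on one laboratory's experience, budget for a pilot with antibodies-only and medium-only wells. Convert the live count in each generation i to a cohort number by dividing by 2^i. Require higher late cohort totals than with antibodies alone, and matching cohort-weighted mean divisions wherever both are measurable. Once those criteria are met, fit the division limit to the supplemented condition.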